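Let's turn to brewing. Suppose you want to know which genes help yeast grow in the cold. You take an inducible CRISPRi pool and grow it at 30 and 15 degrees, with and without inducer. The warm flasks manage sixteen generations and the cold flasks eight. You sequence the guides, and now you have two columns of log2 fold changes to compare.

You'll want to divide by generations. But imagine a guide bottoming out at −4 in both. It now looks twice as harmful in the cold! So plot one column against the other. If the trend curves, calculate how often each strain doubled: flask generations plus log2((x + 0.5)/b), where x is induced counts per million and b is the uninduced average. Align those doublings across every induced flask with cyclic LOESS, which assumes most knockdowns ignore temperature. Rebuild counts as b × 2^(aligned doublings − flask generations), restore sequencing depth, and round. Only then test the temperature interaction.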